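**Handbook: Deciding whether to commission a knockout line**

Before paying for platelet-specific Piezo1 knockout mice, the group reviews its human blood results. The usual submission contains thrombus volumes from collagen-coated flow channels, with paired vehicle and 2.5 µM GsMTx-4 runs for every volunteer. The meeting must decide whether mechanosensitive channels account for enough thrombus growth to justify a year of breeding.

1. Defer the decision if only those paired runs exist. This GsMTx-4 dose removes around 40% of the calcium response through P2X1, which itself promotes thrombus growth, so the case for breeding may be inflated.
2. Verify that 1 µM NF449 silences responses to 10 µM α,β-methylene ATP, because leftover P2X1 activity would contaminate the estimate. Use Fura-2-loaded washed platelets with external calcium, adding 0.32 U/mL apyrase against desensitisation. Assay GsMTx-4 alongside, as its effect is only roughly known.
3. Run vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and the combination (NG). Match donor and solvent so that only the drugs differ.
4. **Base the decision on NG versus N**, since neither has working P2X1. Present both 100 × (1 − NG/N) and 100 × (N − NG)/C per volunteer, because shares of remaining and untreated volume differ.
5. Treat a consistent reduction as a P2X1-independent, GsMTx-4-sensitive component worth pursuing. Whether Piezo1 is responsible remains a question for the knockout.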